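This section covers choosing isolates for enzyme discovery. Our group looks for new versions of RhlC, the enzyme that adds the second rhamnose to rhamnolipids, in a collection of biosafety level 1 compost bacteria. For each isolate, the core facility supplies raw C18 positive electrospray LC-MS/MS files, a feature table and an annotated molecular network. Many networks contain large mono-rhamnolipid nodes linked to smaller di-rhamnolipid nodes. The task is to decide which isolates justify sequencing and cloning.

1. Open the raw files before shortlisting any isolate. The ion source can apparently add rhamnose to mono-rhamnolipids, so a di-rhamnolipid node may send you hunting for an enzyme that played no part.

2. Run mono- and di-rhamnolipid standards on the facility's gradient. Retention is informative only if genuine pairs separate.

3. Superimpose the traces of ions with the same chains that lie 146.0579 Da apart. Credit di-rhamnolipid production when the heavier ion has its own peak, normally earlier, because that separation precedes ionization.

4. Flag a weak heavier ion that merely tracks its mono-rhamnolipid as a suspected artifact. Do not let software assign it as the parent, since that would reverse the isolate's classification.

5. Resolve flagged cases against the standards' retention times, because true di-rhamnolipids can also lose sugar. Check whether similarly concentrated pure mono-rhamnolipid yields the heavier ion. The effect is thinly documented and has no established intensity cutoff.

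6. Sequence isolates with supported di-rhamnolipid peaks first. Record the others as "di-rhamnolipids not detected," since this does not prove that they lack the enzyme.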